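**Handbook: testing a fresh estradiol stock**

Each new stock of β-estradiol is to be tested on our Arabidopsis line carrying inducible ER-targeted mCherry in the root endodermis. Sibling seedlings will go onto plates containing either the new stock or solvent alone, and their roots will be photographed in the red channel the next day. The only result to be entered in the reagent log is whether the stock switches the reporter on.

Induced ER-mCherry gives neighboring cells a weak nuclear and cytoplasmic halo, which matters when someone needs to know where expression ends. This test asks only whether induction occurred. Whatever causes the halo, it cannot change that answer, so use the mCherry line as usual.

1. Transfer seedlings to 10 μM β-estradiol, and put their siblings on an equal amount of solvent. The uninduced group shows how much red signal is present without the stock.
2. Leave both plates together for 24 hours, so that the treatment is the only difference between them.
3. Photograph several roots from each plate at the same settings, because changing the exposure can mimic a difference in induction.
4. Look for bright red signal in the treated roots that is lacking in the controls. There is no need to classify dim cells or add a second reporter, since no boundary is being drawn.
5. If the treated roots are clearly brighter, log the stock as working and release it for use.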